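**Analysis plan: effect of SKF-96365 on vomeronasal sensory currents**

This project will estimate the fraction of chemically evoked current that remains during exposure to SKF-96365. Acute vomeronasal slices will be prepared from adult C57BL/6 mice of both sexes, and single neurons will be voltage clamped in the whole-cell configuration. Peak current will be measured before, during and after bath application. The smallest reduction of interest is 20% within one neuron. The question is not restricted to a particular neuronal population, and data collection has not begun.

**Stimulus.** We will deliver 10 nM 17β-estradiol 3,17-disulfate (E1050) in focal 5 s pulses at −70 mV, with DMSO equal throughout. We assume a control peak near 500 pA, making the target effect about 100 pA. Urine at 1:100 would recruit more neurons, but with peaks of only a few picoamperes the target effect would be comparable to noise.

**Sampling.** Apical neurons will be screened, and only responders will be analysed. The schedule will allow for a yield of about 10% at best and possibly under 1%.

**Pilot.** Because the assumed peak has a narrow evidence base, we will first establish its size and stability in our strain and pipette solution. Vehicle repeats will define pulse spacing, rundown and the coefficient of variation (CV).

**Outcome.** Block will equal 1 − I(drug)/I(control), using each neuron's own mean peaks. Pulses per condition, n, will satisfy CV × √(2/n) < 0.07, and recovery on washout will be required.

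**Interpretation.** Any fitted IC50 will be labelled apparent, and conclusions will not extend to basal V2R neurons.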